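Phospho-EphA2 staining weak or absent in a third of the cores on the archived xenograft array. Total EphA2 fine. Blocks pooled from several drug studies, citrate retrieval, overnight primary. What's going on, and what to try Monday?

My best bet is uneven phosphoepitope preservation between studies. Phosphorylation can be lost within minutes of excision, or while formalin creeps into a thick tumor, with total protein unaffected. Retrieval won't restore it, but re-coring near the well-fixed, viable edge often helps.

Some negatives may also be real drug effects. Dasatinib suppresses EphA2 tyrosine phosphorylation, while MEK or RSK inhibitors can lower pS897, so check which site your antibody sees. After weeks of dasatinib, phosphorylation of its targets can stay low for one to three weeks, so a late harvest doesn't rule this out. The third possibility is marginal staining from old cut sections or insufficient retrieval of overfixed blocks, which fresh sections and stronger retrieval can fix.

Before staining, sort the cores by study, arm, length of treatment, time since last dose and array position. Failures clustered by study, including vehicles, point to handling. Loss confined to treated arms suggests pharmacology, and a patch or edge of the slide suggests drying or poor reagent coverage.

On Monday, cut fresh 4 micron sections and compare citrate with Tris-EDTA at pH 9, about 20 minutes at 95 to 100 °C. Keep the overnight primary at 4 °C, wash in TBS and use polymer detection. Include whole sections from two weak and two strong donor blocks, since a stained rim around a blank but viable center suggests slow fixation. Stain an adjacent array section for another labile epitope those drugs should spare, such as phospho-ERK (except in MEK inhibitor arms) or phospho-STAT3. Add a lambda phosphatase control too, because pH 9 can bring up convincing background.

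If pH 9 rescues the cores, restain the whole array that way. If both phospho stains fail in the same cores, mark them unevaluable rather than negative, and compare the rest only with vehicles from the same study. For tumors you can't afford to lose, fall back on blotting matched frozen tissue for phospho and total EphA2.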